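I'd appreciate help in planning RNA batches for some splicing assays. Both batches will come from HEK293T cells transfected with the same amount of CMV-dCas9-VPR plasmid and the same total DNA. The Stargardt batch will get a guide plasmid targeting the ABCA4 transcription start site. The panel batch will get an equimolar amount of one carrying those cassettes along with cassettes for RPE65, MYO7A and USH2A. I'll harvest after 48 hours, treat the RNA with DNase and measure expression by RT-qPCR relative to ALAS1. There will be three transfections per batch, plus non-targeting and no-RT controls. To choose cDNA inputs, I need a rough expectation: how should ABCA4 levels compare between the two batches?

Expect similar ABCA4 levels in the two batches, probably within about twofold, or one cycle after normalising to ALAS1. Both should be far above the non-targeting control, so start with the same cDNA input for each.

Because the guide plasmids are equimolar, both batches receive the same number of ABCA4 cassettes, along with the same amount of activator plasmid. The extra guides do share that dCas9-VPR, and with equal cassette numbers per gene, ABCA4 guides would occupy roughly a quarter of the loaded protein. For this to cut expression substantially, though, loaded activator would have to be scarce. CMV-driven expression in transfected HEK293T cells is high, and each cell has only a few copies of the ABCA4 promoter to occupy, so activation should fall much less than that share suggests.

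Any difference will probably leave the panel batch slightly lower, partly because a larger plasmid transfects a little less well. A shift of a cycle or so will make little practical difference to a splicing RT-PCR.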